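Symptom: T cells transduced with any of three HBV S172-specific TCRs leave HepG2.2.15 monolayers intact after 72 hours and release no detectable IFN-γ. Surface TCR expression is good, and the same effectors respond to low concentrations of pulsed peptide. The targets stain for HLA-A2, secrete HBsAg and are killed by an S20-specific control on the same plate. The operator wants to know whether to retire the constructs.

Possible cause: The line may display too little S172 for receptors of modest avidity. Its envelope expression is low, and its cell background may also matter. Your controls cannot exclude this, because added peptide skips processing and S20 recognition vouches only for S20.

Remedy: Keep the constructs and change the targets. Repeat the coculture with HepG2-SML, which makes more envelope, and HLA-A2-expressing HeLa transfected with full-length, epitope-matched S. Include HepG2.2.15 and antigen-negative versions of both backgrounds. Titrate TCR-positive effectors from 1:1 to 1:50, and read viability as well as IFN-γ, which can be weak despite killing.

Interpretation: A specific response from any S172 TCR validates that target. Retire constructs that fail on a validated target or attack antigen-negative cells. If nothing responds, raise expression further and try another background. Confirm successful constructs on infected HLA-A2-expressing HepaRG.

Further checks: This problem is documented for very few receptors. To investigate its cause, vary S expression within one background, then compare backgrounds using the same construct at similar antigen and HLA levels.

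Prevention: Include the whole panel in every initial screen.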